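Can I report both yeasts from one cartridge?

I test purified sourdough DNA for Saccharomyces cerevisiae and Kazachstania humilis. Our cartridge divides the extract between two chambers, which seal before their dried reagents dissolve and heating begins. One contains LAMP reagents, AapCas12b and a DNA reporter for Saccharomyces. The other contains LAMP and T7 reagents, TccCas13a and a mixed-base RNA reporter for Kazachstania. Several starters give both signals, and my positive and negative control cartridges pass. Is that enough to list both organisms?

Your chambers seal before the reagents dissolve, which means that AapCas12b never meets the RNA reporter. You can therefore read each signal in the ordinary way and list both yeasts as detected.

The layout matters because AapCas12b, once it recognizes its target, can attack mixed-base RNA as well as DNA. In a common reaction volume, Saccharomyces alone could then produce both colors, while a negative control would look perfect because nothing had switched the enzyme on. Findings on this are inconsistent, and the same enzyme pair has also worked together without reported trouble. Anyone pooling the two reactions should check their own mixture by supplying just the Cas12b target and looking for RNA reporter fluorescence.

Sharing an extract and a heater does not create that problem. Each of your reporters is exposed only to its intended detection enzyme, so there is no reason to replace TccCas13a or order a different reporter. Apply the established cutoff for each chamber, record that the control cartridges passed, and send out your results.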